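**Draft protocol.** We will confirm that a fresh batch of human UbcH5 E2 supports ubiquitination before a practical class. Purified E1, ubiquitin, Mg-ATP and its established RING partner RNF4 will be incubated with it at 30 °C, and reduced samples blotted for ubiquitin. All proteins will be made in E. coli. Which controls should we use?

**Comments.** Simply omitting the E2 removes both a catalyst and a binding partner. That can exaggerate activity wherever presence alone promotes product formation. Truncated GST-HUWE1, a HECT ligase with its own catalytic cysteine, can apparently make a smear with an unchargeable E2 variant, so it calls for a dead E2 and a charging assay.

RNF4, however, forms no ubiquitin thioester of its own. It works by stimulating discharge from a charged E2, so its smear relies on the very chemistry being checked. Ordinary omissions will serve.

1. Assemble the complete reaction and four others lacking E1, E2, RNF4 or ATP.
2. Incubate them together, reduce them and blot on one membrane.
3. Pass the batch if the complete reaction gives a smear that the omissions lack.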